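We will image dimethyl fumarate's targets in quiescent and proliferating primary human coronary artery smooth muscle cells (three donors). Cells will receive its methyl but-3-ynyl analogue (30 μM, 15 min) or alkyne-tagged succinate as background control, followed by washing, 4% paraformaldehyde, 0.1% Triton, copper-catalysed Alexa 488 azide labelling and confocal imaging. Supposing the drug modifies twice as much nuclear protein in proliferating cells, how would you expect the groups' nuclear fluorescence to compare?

I start with what glows: dye clicked onto alkynes that survive washing, fixation and permeabilisation. Free probe and its small glutathione conjugates should mostly wash out, leaving chiefly protein adducts. Without those adducts, I would see only autofluorescence and nonspecific dye binding, much as in the succinate wells, since succinate lacks the reactive double bond.

Could the tag redirect the compound? Butynyl adds a little bulk and lipophilicity, so some individual targets may shift. However, the fumarate diester that reacts with cysteines is preserved, and I am summing over many proteins. Any general change in reactivity cancels between groups. To erase a twofold difference, the tag would have to favour quiescent nuclei about twofold, which seems unlikely.

I also wonder about losing signal, because the alkyne sits on a cleavable ester. Hydrolysis of the free probe or its adducts could reduce labelling, but the exposure is only 15 minutes, and losses would again have to differ substantially between groups. I would expect a modest effect at most.

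Finally, proliferating cells may have larger nuclei. Twice as many adducts spread through a larger volume would give less than twice the mean pixel brightness, so the choice of measurement matters.

I therefore expect proliferating cells to show roughly twice the nuclear fluorescence of quiescent cells, after subtracting each state's own succinate background. I would integrate the signal over each nucleus in a z-stack, using identical, unsaturated settings. The raw ratio will be somewhat below two because both groups include background.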